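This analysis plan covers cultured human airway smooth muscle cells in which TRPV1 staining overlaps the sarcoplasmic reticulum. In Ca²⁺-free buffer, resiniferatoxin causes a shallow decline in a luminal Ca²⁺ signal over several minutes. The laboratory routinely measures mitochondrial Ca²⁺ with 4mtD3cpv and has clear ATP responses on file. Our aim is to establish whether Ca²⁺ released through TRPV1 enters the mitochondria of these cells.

**Primary readout.** We will use mito-R-GECO1, whose reported Kd is about 0.14 µM. A gradual release is opposed by SERCA and may leave matrix Ca²⁺ only slightly above its resting 0.1 µM. With a Kd near 0.6 µM, 4mtD3cpv could stay flat through a real rise. The ATP records establish only that it detects large releases.

**Dose.** Using the luminal sensor, we will titrate resiniferatoxin up to 10 µM. The intracellular channel may require the top of that range, and its EC50 is uncertain.

**Acquisition.** Cells will be imaged 48 hours after transfection, at room temperature, in Ca²⁺-free buffer containing 1 mM EGTA. We will collect RFP frames every 5 seconds through a baseline and several minutes of agonist. A final addition of 1 µM ionomycin will verify the sensor and remaining stores. There will be no agonist preincubation, since an early rise can become a fall by 30 minutes.

**Calculation.** After background subtraction, each trace will be expressed as (F − F₀)/F₀, with F₀ the baseline mean. We will report amplitude and the proportion of responding cells against time-matched vehicle.

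**Controls.** Separate coverslips will receive 100 µM ATP. Pretreatment with 10 µM 5′-iodoresiniferatoxin should remove most TRPV1-dependent release, and the antagonist will also be run alone because it can depress the matrix signal. Knockdown will address off-target effects. Parallel matrix pH recordings will test whether alkalinization explains any brightening.

**Interpretation.** A flat Fura-2 trace will not disqualify a run. We will accept a negative matrix result only after confirming store release and considering a still more sensitive probe. The sensor preference rests on narrow evidence from another cell type, so we will check both probes in sister cultures. Large responses that saturate mito-R-GECO1 will be measured with 4mtD3cpv.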